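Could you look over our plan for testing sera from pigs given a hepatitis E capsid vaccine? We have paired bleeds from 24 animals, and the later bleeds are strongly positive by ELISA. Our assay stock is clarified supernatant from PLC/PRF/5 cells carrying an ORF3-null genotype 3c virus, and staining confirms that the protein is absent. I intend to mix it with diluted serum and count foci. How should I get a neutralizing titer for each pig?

Strip the stock with detergent first. Losing ORF3 sounds as though it should leave the capsid bare, but PLC/PRF/5 cells release this mutant in near wild-type amounts, still wrapped in membrane. Used directly, it could make good vaccine responders look negative.

1. Add one volume of 10% (w/v) sodium deoxycholate to nine volumes of supernatant, and incubate for 2 hours at 37°C. Keep a mock-treated aliquot.
2. Spin through a 50 kDa polyethersulfone ultrafilter at about 3,300 × g for 10 minutes, keeping the retained virus.
3. Test identically processed medium on your cells, adding buffer exchanges if it is toxic.
4. Titrate the treated stock in focus-forming units.
5. Run known positive and negative sera against both preparations. Dose-dependent neutralization only after treatment indicates shielding. The evidence covers just one strain, so this check matters.
6. Pilot about 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C, and report the reciprocal dilution that halves the count.

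These titers measure anti-capsid activity. They do not establish protection against circulating enveloped virus.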